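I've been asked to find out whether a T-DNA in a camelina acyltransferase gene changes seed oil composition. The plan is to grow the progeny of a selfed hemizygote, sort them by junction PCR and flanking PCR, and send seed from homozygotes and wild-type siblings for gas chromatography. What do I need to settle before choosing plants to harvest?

Flanking primers can amplify a same-sized related locus once both target copies are interrupted. That happens at one camelina site, so I could discard the very homozygotes I need. If they're scarce, I'll sequence each two-band plant's own flanking product against its junction read, because hemizygous siblings read correctly regardless. If twelve or more carriers all read on target, I'll suspect an abnormal insertion and switch lines. If reads are off target, I'll redesign the primers and harvest carriers that lose the band while wild type and on-target siblings keep it.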